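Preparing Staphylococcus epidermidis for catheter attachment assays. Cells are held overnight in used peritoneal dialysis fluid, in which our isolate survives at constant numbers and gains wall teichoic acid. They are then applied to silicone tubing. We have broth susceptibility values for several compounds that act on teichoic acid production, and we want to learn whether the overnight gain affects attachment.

1. Compare sublethal doses of inhibitors acting at different steps, including two against the first enzyme, TarO. Broth potency is insufficient: in non-growing S. aureus in serum, the export inhibitor targocil can leave teichoic acid elevated where TarO inhibitors prevent the rise.
2. Measure polymer on alcian blue-stained native gels, and D-alanine enzymatically, from equal cell numbers, because that ranking may not transfer here.
3. Calculate (inhibitor − broth)/(untreated fluid − broth), using exponential broth cells. Interpret attachment only when both readouts give nearly zero, since otherwise the gain persists.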